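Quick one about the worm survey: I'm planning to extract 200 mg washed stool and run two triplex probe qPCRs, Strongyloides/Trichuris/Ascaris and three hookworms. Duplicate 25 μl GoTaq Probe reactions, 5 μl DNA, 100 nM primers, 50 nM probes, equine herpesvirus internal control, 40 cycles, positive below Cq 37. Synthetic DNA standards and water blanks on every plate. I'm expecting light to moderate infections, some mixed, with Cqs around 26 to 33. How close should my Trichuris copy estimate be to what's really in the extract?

My first thought is whether Ascaris or Strongyloides could outcompete Trichuris in a mixed sample. That mainly happens when one target is vastly more abundant and ties up polymerase or nucleotides before the other emerges. Cqs of 26 to 33 imply a spread of only about a hundredfold, and 100 nM primers cap each product well before the nucleotides run out. I would expect little shift, although an unexpectedly heavy Ascaris infection would merit a singleplex repeat.

Next I wonder about stool inhibitors, which clean synthetic standards would not experience. A one-cycle delay would halve the estimate, but washing and extraction should remove most of them, and the herpesvirus control should reveal substantial inhibition. Tough Trichuris eggs can resist lysis, but that affects how much DNA reaches the extract, and the question here is how well I can count what is already in it.

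So, with well-quantified standards run in the same triplex, I would expect the estimate to be close, roughly within twofold and without major bias from mixed infections. Scatter will be greater near Cq 33, where a reaction may hold only tens of copies. I would report the result as target copies in the extract, since converting to eggs requires separate calibration.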